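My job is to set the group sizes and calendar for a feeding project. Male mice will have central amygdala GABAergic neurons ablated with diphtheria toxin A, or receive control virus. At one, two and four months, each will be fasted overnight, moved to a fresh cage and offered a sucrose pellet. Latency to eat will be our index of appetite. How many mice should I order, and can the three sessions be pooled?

Both answers assume that a permanent loss of inhibition leaves a stable animal. It may not. Excitatory networks left unchecked can develop seizures over time, and any task timed by how soon an animal acts will then count its incapacity as reluctance.

Here the unchecked network is probably the posterior basolateral amygdala. The timetable is something I have to know about this particular ablation: a sizeable minority of males can be epileptic at one month, essentially all by two, and over a third may die by four. That rests on thin evidence, but it spans our calendar. Moving to a new cage also appears to bring on seizures. We could therefore report steadily declining appetite when mice are increasingly ictal or postictal beside the pellet, with the last session drawn only from survivors.

Ordering extra mice won't remove that bias, and I shouldn't pool the sessions. I'll propose dropping the four-month test and piloting an earlier one, without assuming that early means seizure-free. Both groups need synchronized video-EEG over several home-cage days and throughout each transfer and feeding test. I'll check every long latency against the trace, report seizure incidence, and analyze with and without trials affected by a seizure or incomplete EEG recovery. The variance and the fraction of usable trials in that pilot will set the order.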